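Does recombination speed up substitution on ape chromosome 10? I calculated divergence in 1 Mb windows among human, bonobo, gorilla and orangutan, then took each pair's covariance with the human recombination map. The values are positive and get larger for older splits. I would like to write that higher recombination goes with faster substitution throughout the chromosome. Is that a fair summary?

Ape chromosome ends recombine heavily and diverge roughly 5% faster, enough to conceal the opposite relationship in the interior. Removing them can therefore flip your sign. Confirm that divergence turns upward at the ends, recompute the covariances in the middle half, and plot them against split time. Negative values that fall with time mean slower substitution where interior recombination is higher, which suggests, without proving, more efficient purifying selection. Labs' findings differ, so try several cutoffs and other chromosomes. Report the interior and whole-chromosome results separately.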